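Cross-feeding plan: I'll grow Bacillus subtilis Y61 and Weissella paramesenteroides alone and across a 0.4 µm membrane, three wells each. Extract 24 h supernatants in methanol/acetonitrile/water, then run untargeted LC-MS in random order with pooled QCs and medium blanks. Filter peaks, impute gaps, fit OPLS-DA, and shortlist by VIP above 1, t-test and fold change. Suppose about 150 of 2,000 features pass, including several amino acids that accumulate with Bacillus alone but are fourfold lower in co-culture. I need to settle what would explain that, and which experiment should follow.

With three wells per group and 2,000 features, OPLS-DA can separate almost anything, and VIP is not independent support for the t-test. An uncorrected 0.05 threshold could pass roughly 100 features by chance before the fold-change filter, so the full list of 150 is provisional.

Does that undermine the amino acids? Their fourfold drop can be read directly from peak areas without the model. It is far larger than the roughly 20–30% variation usually accepted in pooled QCs, and compounds that accumulate with Bacillus should be measured peaks, with little need for imputation. Chance hits would also tend to scatter across compound classes and directions. Several amino acids falling together is worth following.

The biology fits. Bacillus secretes proteases and releases amino acids, these cross the membrane freely, and lactic acid bacteria such as Weissella typically need several supplied. Lower release by Bacillus in co-culture would give the same endpoint, so the next experiment should test uptake directly.

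Grow Weissella in filtered Bacillus spent medium, alongside uninoculated spent medium and Weissella in fresh medium, with pH matched. Follow growth and quantify the amino acids against standards over 24 h. Depletion only in the inoculated spent medium would show consumption, and adding those amino acids to a medium lacking them would test the growth benefit.

The likeliest explanation is that Weissella consumes amino acids released by Bacillus, and the targeted spent-medium time course should come next.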